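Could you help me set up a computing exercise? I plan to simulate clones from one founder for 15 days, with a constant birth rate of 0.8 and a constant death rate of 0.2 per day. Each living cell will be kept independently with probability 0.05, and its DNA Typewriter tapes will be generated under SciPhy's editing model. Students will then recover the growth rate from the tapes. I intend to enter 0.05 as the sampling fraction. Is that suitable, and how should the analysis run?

Yes, fix it at 0.05. The reason to hesitate comes from real HEK293T recordings, where fixing the fraction at its counted value lowers constant-rate growth by about a sixth and implies around tenfold too few cells. Uneven sampling and growth that changes over time are both possible explanations, and neither is proven. Your simulation has neither feature. Every cell has the same known chance of being kept, and the rates never change, so the fraction and the growth model are correct by construction.

Here is the plan.

1. Simulate the clones, saving each true tree and final population size. Discard those with too few sampled cells to analyse, and record the rule you use. Surviving clones will typically supply hundreds of cells, with wide variation.

2. Load the tapes into SciPhy in BEAST 2. Match the simulator's editing settings, including any per-tape rates and unequal insertion probabilities.

3. Choose a constant-rate birth-death-sampling model. Fix the origin at 15 days and the sampling fraction at 0.05, and estimate the birth and death rates.

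4. Infer topology and branching times together. Start well before the class, since 1,000 cells take about two weeks. If you thin a large sample at random, multiply 0.05 by the proportion you retain and enter that value.

5. Confirm that the chains have converged, then calculate r as birth rate minus death rate for each posterior draw.

6. Have the students compare their intervals with the true r of 0.6 per day, which corresponds to a doubling time of ln(2)/0.6, or about 28 hours. The expected population, counting extinct clones, is exp(9), or about 8,100 cells. Individual clones will scatter widely around that figure, and survivors will be larger on average.

Freeing the fraction would only throw away information that you know exactly. Enter 0.05 and run the exercise as planned.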